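Reagents act on whatever is susceptible, so a procedure can generate molecules that are mistaken for the ones expected.

Consider attaching a maleimide dye to an engineered cysteine. If that cysteine is tied up in a disulfide, prolonged incubation places the dye on amines. The protein glows, and may even respond in binding assays, although it is the wrong conjugate.

Consider also detecting spliced bZIP60 RNA, a plant stress signal, by PCR. Even genomic DNA, which is never spliced, gives a small peak at the spliced length, probably through miscopying at a double hairpin. Both methods create a plausible impostor.

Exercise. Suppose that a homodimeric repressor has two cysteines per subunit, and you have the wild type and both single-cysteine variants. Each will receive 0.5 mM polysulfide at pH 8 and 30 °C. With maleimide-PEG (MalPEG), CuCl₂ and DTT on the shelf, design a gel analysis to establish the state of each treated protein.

Solution. Any design using a covalent tag risks altering the state under study. Here labeling stands where dye incubation and PCR stood, and the impostor is a monomer bearing DTT-removable PEG. A fully dimeric single-cysteine variant can yield it, probably through cleavage of a sulfur bridge, so persulfide reads high and crosslinking low. Genomic DNA exposes the PCR artifact, but a copper-oxidized control cannot expose this one, because ordinary disulfide dimers survive MalPEG.

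For each protein, load three neighbouring lanes: unlabeled, 1–5 mM MalPEG, and MalPEG then excess DTT. Use non-reducing SDS-PAGE without boiling. The last two lanes test for sulfur incorporation in the variants (the wild type can form an internal sulfur bridge that resists labeling and needs an intact mass to tell it from a disulfide), while only the first establishes prior crosslinking between subunits, calculated as dimer/(dimer + monomer). Do this separately for all three proteins, since losing one cysteine can redirect its partner to another subunit.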